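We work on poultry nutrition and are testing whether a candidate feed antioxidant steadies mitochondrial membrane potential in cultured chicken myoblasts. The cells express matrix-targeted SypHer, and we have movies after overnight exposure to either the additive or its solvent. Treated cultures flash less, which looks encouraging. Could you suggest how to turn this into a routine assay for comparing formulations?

Build the assay around voltage drops, with pH recorded alongside. SypHer flashes show the matrix responding to those drops. An additive that merely suppresses the response would look protective even if the potential became less stable.

Titrate TMRM in your SypHer myoblasts, using the fibroblast dose of 20 nM as a first guess. Acquire both signals concurrently, no more than a second apart. Search TMRM by itself for sudden dips that exceed noise and recover. Afterwards, label a dip as coupled when the same region stays in focus and SypHer climbs within about one frame.

Score every cell for dips per minute and for coupled dips over total dips, collecting 60–200 dips per formulation from at least three preparations. Only fewer dips, in well-polarized mitochondria, support steadier potential. If coupling falls, examine probe range and cell health, because early apoptotic stress can do that.

Evidence from different groups is mixed and may not transfer to chicken cells. Run untreated myoblasts first and see whether about 90% of their dips bring a flash.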